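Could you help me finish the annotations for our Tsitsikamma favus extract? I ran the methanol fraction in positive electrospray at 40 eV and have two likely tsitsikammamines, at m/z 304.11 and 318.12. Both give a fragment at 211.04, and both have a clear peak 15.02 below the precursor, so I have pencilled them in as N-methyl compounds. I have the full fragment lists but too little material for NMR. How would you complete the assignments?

Erase the pencilled labels for now. Pyrroloiminoquinones can expel •CH₃ or CH₄ without carrying a methyl, seemingly by rearranging.

1. Confirm that your two precursor formulas differ by CH₂. The lighter fits unmethylated tsitsikammamine A.
2. Look for a fragment near 145.03 in the lighter compound that moves to about 159.05 in the heavier.
3. If both checks hold, report the heavier as putatively N-methylated and the lighter as putatively unmethylated, despite its methyl loss. Otherwise, leave them open.
4. Compare with reference spectra, since these markers have had little testing.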